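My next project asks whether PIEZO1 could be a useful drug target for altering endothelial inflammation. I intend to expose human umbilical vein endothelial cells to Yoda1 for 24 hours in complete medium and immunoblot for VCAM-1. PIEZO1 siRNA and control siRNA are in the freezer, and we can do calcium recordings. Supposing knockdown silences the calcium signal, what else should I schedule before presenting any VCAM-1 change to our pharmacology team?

Schedule the 24-hour VCAM-1 blot in both knockdown and control-siRNA cells, each with Yoda1 and vehicle. Run them together in your complete medium at your working dose. Calculate the drug response against vehicle for each siRNA, and present as channel-dependent only what knockdown takes away.

A silent calcium recording cannot do this job. The known example is a PIEZO1 knockout pool of MDA-MB-468 breast cancer cells, where the immediate signal is gone but later vimentin and E-cadherin protein responses are just partly reversed. Those protein findings are for 0.5% serum and may not carry over to your conditions. Indeed, Yoda1's slow effects often go when PIEZO1 goes. Reports differ from one laboratory to another, so let your endothelial blots decide.

If VCAM-1 still moves, leave that portion without an assigned cause, since siRNA usually spares some protein. The first thing to try before calling it off-target is a repeat in validated null clones of a suitable endothelial line, looking for a continuing response. Take the four-group comparison to the pharmacology team as your evidence.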